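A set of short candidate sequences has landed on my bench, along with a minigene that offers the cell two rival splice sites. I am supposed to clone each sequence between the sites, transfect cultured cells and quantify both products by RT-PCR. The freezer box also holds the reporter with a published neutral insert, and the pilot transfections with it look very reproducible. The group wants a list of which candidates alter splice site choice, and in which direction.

I should build my baseline from several unrelated controls, all checked for intronic motifs as well as exonic ones. The freezer insert may have earned its label just by lacking exonic enhancers and silencers. With hundreds of intronic motifs only five to seven bases long, it could well hold one, most likely one that suppresses the intron-proximal site. Used alone, it would then make me discard true suppressors and call inert sequences enhancers, very reproducibly.

First I will check each control, across its cloning junctions, against all three motif classes. I need every family member, since a representative can miss a hit. Failing a catalog, I can derive one from mammalian alignments by tallying five- to seven-base words within 400 intronic bases either side of internal exons. I would flag those more often conserved than other equally long words, using chi-squared with Bonferroni-corrected p under 0.001.

Next comes the part I must not trim. I need six to nine different controls, as long as my candidates, each transfected in triplicate, because a sequence can pass every search and still move splicing.

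I will compute distal / (distal + proximal) and look at the controls first. Any with a motif match and the shift it predicts gets reclassified, with a note in my report. Odd ones that I cannot explain stay in view.

Each candidate then gets a t test against the remaining controls' average, with a cutoff of p under 0.01. The scatter between control sequences tells me whether an effect is large. A second pass against the most suppressive remaining control will identify my firmest calls.

If a candidate merely matches the freezer insert, its activity is undecided until I have the panel. If that insert suppresses, the candidate may too.

The evidence for the likely direction is limited, coming largely from tandem motifs and small control sets. Position, neighboring sequence and cell type can alter it, so I will measure the bias here and make no claims about native genes.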